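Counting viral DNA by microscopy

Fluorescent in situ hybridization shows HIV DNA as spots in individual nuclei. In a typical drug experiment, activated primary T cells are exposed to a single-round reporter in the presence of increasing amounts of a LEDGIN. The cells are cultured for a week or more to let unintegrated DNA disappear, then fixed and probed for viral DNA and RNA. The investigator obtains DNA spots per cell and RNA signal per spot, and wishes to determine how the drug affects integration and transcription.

Take the integration curve from Alu-LTR qPCR at about day 3, and measure the same cultures again at about day 7 before interpreting any late images. During a week of division, cells that express viral genes appear to be outgrown. Untreated cultures consequently lose proviruses, whereas the silenced proviruses of treated cultures remain. Spot counts can then be level across doses, or even increase with dose, although the drug inhibited integration. Simply imaging earlier does not solve the problem, because the probes also detect unintegrated DNA.

Begin with vehicle, the test series and a raltegravir series, matched in multiples of IC50. Raltegravir represents reduced integration alone, except that high doses may also leave stable, weakly expressed proviruses. Include uninfected cells on the slides, since background amounts to roughly 0.1 to 0.2 spots per cell.

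At the first harvest, perform nested Alu-LTR qPCR against a single-copy gene and measure reporter activity, such as luciferase per unit protein. Let I(d,t) be integrated copies per cell at dose d on day t. Fit the dose-response to I(d,3)/I(0,3). Dividing vehicle-normalized reporter activity by this quantity estimates relative expression per provirus.

After the second harvest, calculate retention, R(d) = I(d,7)/I(d,3). Waiting exaggerates residual integration by R(d)/R(0). Any effect of retargeting on Alu-LTR detection should largely cancel within each dose. When the exaggeration grows with dose, late spots represent persisting proviruses, and RNA per spot describes only those survivors. Late counts that fall with raltegravir but not with the test drug also favor selection over leftover unintegrated DNA.

The evidence rests on few donors, and outgrowth has not been shown directly. Day 3 may itself include some selection, which neighboring harvest days can help reveal. Late imaging remains acceptable where retention is similar across doses, as it may be in a T cell line.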